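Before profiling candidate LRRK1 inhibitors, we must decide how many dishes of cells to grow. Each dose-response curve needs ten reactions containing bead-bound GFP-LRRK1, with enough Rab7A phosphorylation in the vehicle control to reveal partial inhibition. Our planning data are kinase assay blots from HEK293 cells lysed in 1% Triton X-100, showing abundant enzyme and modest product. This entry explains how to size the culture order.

1. Hold the order, because Triton yields normal amounts of poorly active LRRK1 and may inflate your estimate.
2. Prepare matched pull-downs from Triton and 0.3% CHAPS lysates, using Triton-free washes. CHAPS should retain more activity, but the evidence is thin.
3. Check (phospho-Rab7A / total Rab7A) / LRRK1 signal against recombinant enzyme to separate activity from yield.
4. Titrate the more active preparation, then multiply the lysate needed per reaction by the reaction count and divide by yield per dish.
5. Budget separate Triton dishes for cellular phospho-Rab7A blots, since CHAPS roughly halves Rab7A extraction.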